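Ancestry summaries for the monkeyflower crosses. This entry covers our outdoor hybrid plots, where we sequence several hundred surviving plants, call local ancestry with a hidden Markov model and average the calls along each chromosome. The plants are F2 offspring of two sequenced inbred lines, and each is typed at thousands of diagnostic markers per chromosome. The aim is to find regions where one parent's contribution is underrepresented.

1. Confirm the generation from the cross records. Averaged maps become unreliable at fine scales when ancestry is old and rare, because callers miss tiny tracts, particularly where recombination is high. An F2 chromosome carries only a crossover or two, and its tracts typically span hundreds of markers or more. One caller is therefore enough, and no comparison of callers by scale is needed.
2. Remove poorly covered plants and markers that imply tight double crossovers, since these usually reflect genotyping errors.
3. At each position, calculate one parent's ancestry frequency as (2 × that parent's homozygotes + heterozygotes)/(2N), where N is the number of plants. Each plant contributes two copies.
4. Compare this with 0.5, using the standard error √(0.25/(2N)), which describes Mendelian sampling. Set the genome-wide threshold by simulating neutral F2 families, because linked tests are not independent.
5. Report departures as wide intervals, since neighboring genes are inherited together. Compare with ungrown seed before blaming field survival, because distortion can also arise in gametes or embryos.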